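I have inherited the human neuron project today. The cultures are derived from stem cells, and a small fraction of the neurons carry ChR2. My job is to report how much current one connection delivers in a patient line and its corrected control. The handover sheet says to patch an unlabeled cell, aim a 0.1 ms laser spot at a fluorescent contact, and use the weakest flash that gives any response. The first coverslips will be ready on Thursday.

That weakest flash worries me. Directly lit terminals need not release in an all-or-none way, and marginal pulses can yield delayed, scattered events resembling minis, perhaps 40% of full size. Dropping failures would not rescue my average. I need an energy series for every contact, and I will measure where success size and failure rate first flatten and latency is steady. Keeping the spot small will restrict me to one axon. Findings differ between labs, so Thursday's curves must tell me whether these cultures behave this way.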